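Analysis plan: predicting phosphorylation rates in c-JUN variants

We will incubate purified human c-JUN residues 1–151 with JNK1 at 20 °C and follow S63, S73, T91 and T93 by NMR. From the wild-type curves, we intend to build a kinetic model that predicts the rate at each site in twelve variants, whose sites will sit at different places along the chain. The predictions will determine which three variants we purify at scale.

The natural first model makes each rate decline with distance from the docking motif. It would fit wild type yet mispredict variants, because S63 and S73 outrun T91 and T93 even when placed farther away. Downstream of the motif, local sequence outweighs distance. Laboratories disagree on this balance, so we will test it before fixing the model.

1. Record matched time courses for wild type and a construct with the S63/S73 and T91/T93 segments exchanged, flanks included, all downstream of the motif.
2. Estimate each site's half-time and use its reciprocal as a relative rate.
3. Compare each site's rank in its two locations.

Variants with upstream sites will be modelled separately, since those sites are strongly suppressed. We will not assign one rate to serine and another to threonine, because exchanging the acceptors alone gives a mixed order. Predictions for much shorter or longer spacings will need direct measurement.

If ranks travel with the segments, we will assign rates by segment. If they stay with the positions, we will model spacing. An intermediate outcome will require both terms.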